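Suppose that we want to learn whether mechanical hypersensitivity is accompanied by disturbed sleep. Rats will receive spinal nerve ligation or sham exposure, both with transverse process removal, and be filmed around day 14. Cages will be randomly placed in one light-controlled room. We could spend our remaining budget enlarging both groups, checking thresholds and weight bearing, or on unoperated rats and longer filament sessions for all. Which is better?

Uneven lighting is the familiar concern in sleep work, but random placement in one room deals with it.

More important is that the first design's unaffected group has undergone most of the treatment. A comparator that produces some of the condition being studied reduces the contrast, and replication cannot restore it. In calcium imaging, for example, the squirt of control buffer can activate sensitised neurons. Treating those responses as noise then hides responses to the drug.

Sham surgery is the squirt of buffer here. If both groups are hypersensitive and sleep badly, their similarity could suggest that sleep is unaffected. The consequence for sleep is conjecture, but shams can remain hyperalgesic in the operated-side paw at two weeks, even with normal thresholds and weight bearing. Experience differs among laboratories, so each should test its own preparation.

Choose the second design. Test age-matched naive and operated rats before surgery and at the endpoint, after filming. Use filaments from about 0.008 to 100 g, five times each, and grade each reaction from 0 for none to 4 for licking or biting. Measure the area under the curve beyond the preoperative threshold, and compare its change in shams and naive rats. If shams show an excess, treat them as surgical controls and use naive rats to define normal sleep.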